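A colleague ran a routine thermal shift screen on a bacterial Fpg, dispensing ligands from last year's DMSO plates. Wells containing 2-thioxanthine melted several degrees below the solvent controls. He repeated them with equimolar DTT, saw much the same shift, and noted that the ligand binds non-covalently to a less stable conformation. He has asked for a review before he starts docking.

Docking now could model the wrong molecule and the wrong mechanism. Stored in DMSO, 2-thioxanthine can form a disulfide that oxidises the zinc finger, which could explain the lower melting temperature. Equimolar DTT merely slows that damage, so his repeat excludes nothing. He should inspect the stock by LC-MS and redo the melts with fresh, DMSO-free thione. He should also measure zinc release over time with the indicator PAR at 500 nm, with and without fivefold excess TCEP over ligand. If TCEP suppresses release, he should confirm oxidation by non-reducing mass spectrometry.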